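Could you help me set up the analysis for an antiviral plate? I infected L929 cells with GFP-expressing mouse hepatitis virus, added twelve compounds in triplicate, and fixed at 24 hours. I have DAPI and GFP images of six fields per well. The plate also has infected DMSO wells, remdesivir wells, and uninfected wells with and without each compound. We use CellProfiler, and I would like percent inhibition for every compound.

Detect syncytia from DAPI alone, as well as measuring GFP. This virus fuses and kills cells, and dying cells quickly lose fluorescence. By 24 hours, some syncytia can be attached but dark, so a GFP gate calls their nuclei uninfected. Your DMSO wells probably lose the most signal, which would make compounds look weaker.

1. Segment the nuclei, checking that size filters keep large clumps.
2. Set a GFP threshold from uninfected wells and measure the positive area.
3. Mark syncytia by hand in several fields, including dark ones. Merge closely spaced nuclei with SplitOrMergeObjects, then filter by cluster area or nuclear count. Choose cutoffs that recover your marked syncytia while finding almost none in equally dense uninfected wells.
4. Report nuclei, GFP area and syncytium count per well, normalised to imaged area. Include cluster area, since counts can fall as syncytia merge.
5. For a single score, take the fraction of nuclei inside a GFP region or a syncytium, counting each once. If clustered nuclei cannot be separated, use DAPI-positive area throughout. Validate this score against your images.
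6. For each infection measure, calculate inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using this plate's control means.
7. Confirm that remdesivir lowers GFP area and syncytia while preserving cell number. Inspect uninfected, treated wells for drug-induced clumping.

When a compound gives low GFP, look at the other measures. Abundant syncytia suggest advanced infection or quenching, while few nuclei suggest toxicity or detachment. Isolated green cells without syncytia suggest that infection failed to spread.

The size of the bias is not established, so overlay the masks and measure the share of dark syncytia in each condition. Clustering cannot recover detached cells. Before your next plate, run a time course with GFP, brightfield and Annexin V, then fix at or just before the GFP peak.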